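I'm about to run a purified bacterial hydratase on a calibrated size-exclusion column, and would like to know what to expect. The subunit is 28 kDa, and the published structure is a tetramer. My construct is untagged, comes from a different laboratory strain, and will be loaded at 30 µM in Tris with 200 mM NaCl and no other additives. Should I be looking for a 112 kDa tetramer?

People often worry about sticking to the resin, but your salt should suppress the usual ionic interactions.

I'd think harder about using one physical property to say what is present. Whenever several forms can share that property, they get counted as one, usually the one already in mind. Two different bacteriophages can band at the same density and look identical in micrographs, remaining a single phage on paper until their DNA is sequenced.

You may well see a peak near 112 kDa, but it could hold rapidly exchanging species, or a larger assembly reading low. You would then overestimate how much tetramer you have, and I can't predict the true state from the other strain.

A hexamer can read about a third low, exactly where the crystal's tetramer belongs, and one cysteine can turn a dimer–tetramer mixture into mostly hexamers. Check your actual sequence, then run SDS-PAGE with and without reductant. Measure native masses at about 0.3, 3 and 30 µM in volatile buffer, and cross-check the dilute end by mass photometry. If you find disulfide-linked dimers, repeat with DTT before assigning a state.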